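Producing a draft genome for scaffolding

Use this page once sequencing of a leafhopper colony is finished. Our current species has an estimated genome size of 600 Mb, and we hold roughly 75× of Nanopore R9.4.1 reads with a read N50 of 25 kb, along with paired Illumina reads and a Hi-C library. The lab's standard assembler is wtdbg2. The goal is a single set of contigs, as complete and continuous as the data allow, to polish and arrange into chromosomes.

1. Build one draft with `-x ont -p 0 -k 17` and another with `-x ont -p 19 -k 0`. These select ordinary and homopolymer-compressed k-mers, which probably pick up different overlaps and can therefore succeed in different regions. Use `-L 15000`, reducing it if too few reads survive.

2. Assemble with Flye as well, because another assembler may do better outright, particularly if coverage is lower than planned.

3. **Never discard a wtdbg2 draft on its total score.** Run the same BUSCO analysis on each and match the results gene by gene. Even tied drafts can hold different genes, so keeping only one can waste recoverable sequence. Divide the number complete solely in the poorer draft by the number searched to estimate the largest likely gain.

4. Align the drafts to each other, since the poorer one may also connect contigs that the better one leaves apart. Omit merging if it supplies neither connections nor genes.

5. Merge with quickmerge, setting the more complete draft as query so that it forms the backbone. Start from `-ml 10000` and an anchor cutoff, `-l`, of about the other draft's N50. The product can exceed both inputs, although not every extra gene will transfer.

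6. Compare all candidates at one polishing stage, or differences in base accuracy will distort BUSCO. Prefer the merge when it gains both completeness and contiguity, adds little duplication and remains near the expected genome size. A larger N50 could merely reflect wrong joins.

7. Polish the chosen contigs three times with Racon and three times with Pilon to correct the consensus. Then purge haplotigs, reading cutoffs from this sample's coverage histogram because depth varies between projects.

8. Use Illumina k-mers to expose absent or doubled sequence, and the Hi-C map to locate and fix misjoins.

Record the comparison in step 6 every time. This practice rests on a single aphid genome and is untested with high-accuracy long reads.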